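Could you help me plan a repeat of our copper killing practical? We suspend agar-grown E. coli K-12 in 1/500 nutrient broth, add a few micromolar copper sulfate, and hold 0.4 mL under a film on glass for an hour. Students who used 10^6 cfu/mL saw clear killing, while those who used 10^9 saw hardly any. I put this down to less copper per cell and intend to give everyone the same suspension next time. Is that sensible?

Yes, go ahead. Reasoning from copper per cell can mislead on metallic copper, where the log kill of E. coli can stay roughly constant as density rises, perhaps because the metal replenishes ions. Reports on that are mixed, so check it if you ever use coupons.

Your copper is a single dose of salt on glass, and nothing replaces what the cells bind. Protection at high density is therefore expected. Give everyone the same agar-grown suspension at 10^6 cfu/mL, keep the hour, and calculate log10(control count / treated count) against copper-free films.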